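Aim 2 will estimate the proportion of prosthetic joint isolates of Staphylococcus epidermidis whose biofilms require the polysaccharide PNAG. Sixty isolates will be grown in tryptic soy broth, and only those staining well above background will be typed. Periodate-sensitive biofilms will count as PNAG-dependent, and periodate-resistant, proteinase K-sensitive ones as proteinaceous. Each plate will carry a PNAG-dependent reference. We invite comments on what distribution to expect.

Weak biofilms often make detachment percentages meaningless, but your entry threshold deals with that. My concern is that one class is defined partly by a failure to respond. Whenever a probe can act on its target and leave it functional, the missed cases accumulate in that class, and a larger sample merely makes the biased estimate more precise.

Your probe opens sugar rings but doesn't itself split the polymer, which is probably why some PNAG-dependent biofilms withstand it. Those that also need protein would enter your proteinaceous class, even on plates where the reference behaves perfectly. The distribution may therefore show too little PNAG dependence, and by design it will show no mixed matrices. The size of the error can't be forecast. Some groups observe no periodate resistance at all, and the reason for the disagreement is untested.

Since resistance to periodate cannot establish independence from PNAG, I recommend basing the estimate on dispersin B, an enzyme that cleaves it. Use 20 µg/ml for 30 minutes at 30°C, with proteinase K in separate wells at 100 µg/ml for two hours at 37°C, and matched buffers. Confirm production by anti-PNAG dot blot. Retain periodate to learn how often it misses under your conditions. Then add a mixed class for biofilms removed by both enzymes, and include it in the proportion that requires PNAG.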